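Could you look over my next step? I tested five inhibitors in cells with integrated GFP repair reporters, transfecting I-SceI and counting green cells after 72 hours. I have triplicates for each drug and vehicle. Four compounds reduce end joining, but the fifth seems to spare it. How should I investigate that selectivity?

Green cells come from repair of I-SceI breaks and from background, which a drug can raise enough to conceal inhibition. First, repeat every drug and vehicle in each reporter without nuclease, keeping dose and timing identical. If background holds steady, your comparison is reasonable. If it rises appreciably against the induced signal, treat that result as confounded, since subtraction is only approximate. Remeasure with pre-cut, non-replicating plasmids, normalized to a transfection marker and identically treated intact reporters. Investigate selectivity only afterward, remembering that plasmids give indirect evidence about chromosomal repair.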